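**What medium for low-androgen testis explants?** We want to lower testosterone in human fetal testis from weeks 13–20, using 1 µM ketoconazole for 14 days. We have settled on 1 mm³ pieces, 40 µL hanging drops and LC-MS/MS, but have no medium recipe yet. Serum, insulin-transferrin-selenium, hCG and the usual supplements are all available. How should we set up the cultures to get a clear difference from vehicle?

**Accepted answer.** Toxicity is the usual fear with ketoconazole, but cords stay intact at your dose, a tenth of that associated with disruption.

Look instead at whether any supplement accelerates the process you mean to slow. An incomplete block leaves spare capacity, which stimulation may exploit. On your shelf the candidate is hCG. It can erase the measurable effect of ketoconazole, probably by this route, so you could dismiss a useful dose as inactive.

Use no hCG or LH in the base medium. Make it from MEMα with 10% fetal bovine serum, 2 mM each of glutamine and pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Split each fetus's tissue between vehicle and ketoconazole, both at 0.1% DMSO, plus a separate responsiveness arm with 1 IU/mL hCG.

Replace the medium every 48 hours and pool it per fragment. Even at your ages, unstimulated output is enough to show a reduction of around a third. Other groups' results are mixed, so confirm that reduction at each age before interpreting anything else.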